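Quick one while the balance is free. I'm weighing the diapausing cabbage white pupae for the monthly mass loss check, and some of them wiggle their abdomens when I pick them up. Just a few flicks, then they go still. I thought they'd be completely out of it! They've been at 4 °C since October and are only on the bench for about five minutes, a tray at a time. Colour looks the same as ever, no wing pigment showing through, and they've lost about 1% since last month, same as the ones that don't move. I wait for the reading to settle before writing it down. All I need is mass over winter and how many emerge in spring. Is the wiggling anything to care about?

No, the wiggling is normal, so carry on weighing. Diapausing cabbage white pupae have paused their development, but their abdominal nerves and muscles still work, and a few flicks when touched are a defensive reflex. It doesn't mean they are coming out of diapause.

Your other observations fit with that. Unchanged colour, no wing pigment and a loss of about 1% in a month, matching the still ones, are what you'd expect from healthy overwintering pupae. Five minutes on the bench once a month is far too little warmth to get development going, and the movement won't affect the mass as long as you let the reading settle.

The ones that stay still are probably fine too, since responsiveness varies, especially when they are cold. There's no need to prod them or to record who wiggles. A dead pupa usually gives itself away by darkening, going soft or hollow, or losing mass much faster than the rest. Keep any doubtful ones separately until spring so that they stay in your emergence count.

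The one thing worth watching at the balance is condensation, because cold pupae can pick up a little moisture in a warm room, and that matters when you are measuring changes of 1%. Keep the tray covered, and weigh in the same order with similar timing each month.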